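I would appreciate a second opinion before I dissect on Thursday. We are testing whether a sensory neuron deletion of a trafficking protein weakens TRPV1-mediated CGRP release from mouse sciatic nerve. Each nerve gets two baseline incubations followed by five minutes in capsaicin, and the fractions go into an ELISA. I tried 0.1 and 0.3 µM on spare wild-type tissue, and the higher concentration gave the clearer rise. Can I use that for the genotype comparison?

Picking the stronger stimulus is standard practice, and its weakness is that a high concentration can bypass the channel under test. Lidocaine does this at 30 mM, releasing CGRP partly through internal calcium stores and masking knockouts that are obvious at 10 mM.

Your stimulus is submicromolar capsaicin, which acts selectively through TRPV1, so that concern does not apply. Go ahead with 0.3 µM. Challenge each nerve once, subtract the second baseline and compare the genotypes by a Mann–Whitney test. You can read a lower response as weaker TRPV1-mediated secretion.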